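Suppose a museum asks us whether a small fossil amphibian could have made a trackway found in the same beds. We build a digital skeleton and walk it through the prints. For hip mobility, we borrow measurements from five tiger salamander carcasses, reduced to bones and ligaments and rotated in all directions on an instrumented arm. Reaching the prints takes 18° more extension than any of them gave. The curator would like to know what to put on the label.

Notice that every reference angle came from a dead animal. Before we dismiss this trackmaker, ask whether a live salamander would pass our test. It might fail! Everyday walking can overshoot a few ligament preparations by about this much. The evidence is limited, and we do not know how much to blame anatomy, careful loading or mounting, but that is enough to make automatic rejection unsafe.

So obtain bone poses from walking salamanders, ideally with biplanar X-rays, and try those poses on the fossil over a complete stride. Do the feet reach the prints with the joints seated and the bones clear of one another? Using the entire cadaver range can both omit real walking poses and admit many that walking never uses.

Next, set our 18° beside the differences among the five carcasses, and refit the trackway with original and expanded limits. If the attribution flips within plausible variation, those limits cannot decide it. Provided the skeleton fits together throughout, the label may say "possible trackmaker". We have not shown that it actually made the prints.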